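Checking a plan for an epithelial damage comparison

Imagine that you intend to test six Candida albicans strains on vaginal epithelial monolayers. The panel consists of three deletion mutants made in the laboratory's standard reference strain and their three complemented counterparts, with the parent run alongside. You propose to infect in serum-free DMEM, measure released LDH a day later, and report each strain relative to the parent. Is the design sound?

The design is sound. Concern about DMEM applies to panels of clinical vaginal isolates, which can filament poorly when shaken in it without serum and may go undetected while the reference damages cells normally. Such panels merit a trial alongside RPMI. Every strain here comes from the reference, which makes hyphae in DMEM, so the parent is a properly matched control.

1. Plate 5 × 10⁴ epithelial cells per well in 96-well format and grow them to confluence. Even monolayers hold comparable amounts of LDH.
2. Remove serum the night before, and use DMEM without serum or phenol red for infection. Serum contributes its own LDH and can promote hyphal clumping, while the dye can interfere with the color measurement.
3. Grow, wash and count all strains in the same way. Begin with one yeast for every 100 epithelial cells, keeping the dose equal so that inoculum differences don't masquerade as gene effects.
4. Include parent, uninfected and full-lysis wells on every plate. They supply the comparison, the background and the maximum release.
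5. Incubate under CO₂ and examine the wells at 4 and 24 hours. A mutant that lacks hyphae beside a filamenting parent has a phenotype worth recording with its damage score.
6. Measure supernatant LDH at 24 hours. The parent should be clearly above background and below saturation, so that reductions can be seen.
7. Calculate relative damage as (strain − uninfected)/(parent − uninfected), and repeat on separate days to capture variation between cultures.
8. Compare each mutant with its complemented strain. Restored damage links the defect to the deleted gene.

Run the panel in DMEM as proposed. Where deletion reproducibly lowers damage and complementation restores it, conclude that the gene contributes to damage under these conditions.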